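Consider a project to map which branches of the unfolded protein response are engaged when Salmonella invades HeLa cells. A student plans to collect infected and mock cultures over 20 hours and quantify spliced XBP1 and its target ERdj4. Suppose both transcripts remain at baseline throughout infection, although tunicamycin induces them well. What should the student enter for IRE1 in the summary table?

For now, the entry should read "undetermined". XBP1 splicing is only one output of IRE1. During Salmonella infection of epithelial cells, IRE1 can become phosphorylated and signal through JNK while spliced XBP1 and its targets remain unchanged. Findings vary among laboratories, so the student must test for this in the cultures at hand.

Collect protein alongside RNA at about 1, 4, 8 and 20 hours in three independent experiments. The first sample is especially useful, since phosphorylation can rise within an hour and then decline. Blot for phosphorylated and total IRE1, divide the first signal by the second, and compare this ratio with the matching mock. Tunicamycin at 2 µg/ml for 6 hours provides a positive control.

A raised ratio does not establish RNA cleavage or downstream signalling. Follow it with IRE1 knockdown to confirm the band and learn whether JNK phosphorylation depends on IRE1.

If neither assay responds and the controls work, enter "no detectable activation". If only the ratio rises, give phosphorylation and splicing separate entries.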